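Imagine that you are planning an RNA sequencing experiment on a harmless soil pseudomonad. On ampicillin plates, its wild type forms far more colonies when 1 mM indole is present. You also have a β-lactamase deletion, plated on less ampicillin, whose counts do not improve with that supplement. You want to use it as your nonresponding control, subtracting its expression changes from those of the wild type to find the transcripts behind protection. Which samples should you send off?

Before you send any, ask whether that control really cannot respond. You have seen one point on its curve, and mutations can slide the curve sideways. If this strain is protected at another concentration, your subtraction could discard the very transcripts you want.

So go back to the plates. Give each strain enough ampicillin for similarly strong inhibition, and pour 0, 0.1, 0.25, 0.5 and 1 mM indole with and without it. Keep the concentrations in separate containers, because indole travels through air. After 24 hours, divide each ampicillin count by its drug-free partner. Divide that fraction by the fraction at zero indole, take log10, and plot it against concentration, marking where indole itself hurts growth.

Is the line flat? Add 0.05 mM, try 2 mM if the cells tolerate it, and vary the ampicillin. The evidence for these shifts is only qualitative, so you must look both ways.

If protection appears reproducibly, sequence both strains at both effective concentrations, alongside untreated samples. If it never appears, and restoring the gene brings it back, you have your control for that range.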